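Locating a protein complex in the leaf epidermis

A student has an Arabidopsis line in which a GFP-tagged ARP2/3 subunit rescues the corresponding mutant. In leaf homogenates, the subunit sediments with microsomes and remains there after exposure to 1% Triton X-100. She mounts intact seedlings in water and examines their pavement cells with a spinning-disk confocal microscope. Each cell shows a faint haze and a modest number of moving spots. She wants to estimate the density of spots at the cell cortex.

Sparse ARP2/3 signal deserves suspicion when tissue has passed through aldehyde fixative and detergent. Those treatments can remove the complex, and its resistance to Triton in a membrane pellet offers no assurance against the loss. Immunostaining therefore calls for the crosslinker MBS, applied both before and during fixation.

These seedlings, however, are alive and mounted in water. Their membranes are intact, and the only detergent was applied to a separate homogenate. Nothing could have washed the complex out of the cells under observation. Ordinary live imaging and spot counting are appropriate, and a crosslinker would only damage the specimen.

1. Select seedlings of one age and use the same leaf region throughout. Support the coverslip with spacers to avoid crushing the epidermis.
2. Choose the lowest laser power that reveals the spots, with exposures short enough to prevent motion blur. Hold these settings constant.
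3. Record untagged seedlings in the same way to establish how much fluorescence comes from chloroplasts and walls.
4. Acquire a shallow, rapid stack through the outer cortex of each cell. Follow it with a brief time series to assess movement and bleaching.
5. Subtract background and apply a single detection threshold, chosen so that untagged cells yield almost no spots. Check by eye that moving spots have not been counted twice.
6. Divide each count by the cortical area examined. Average the cells within each seedling, and treat seedlings as the independent replicates.

The result should be reported as the density of detectable spots, since single complexes and small clusters may lie below the detection limit. It describes where the tagged protein accumulates and does not establish whether that protein is nucleating actin. Within these ordinary limits, the student can accept a modest count as a fair description of her cells.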